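**Interpreting metal fluoride yields**

A neuroscientist would naturally expect a calcium indicator that is more sensitive to single spikes to give bigger responses to visual stimuli. Yet a newer, faster one gives smaller peaks, probably in part because its signal accumulates less. Judged against its predecessor's norms, healthy animals appear defective.

An ecologist may likewise expect a moisture percentage that suits earthworms in artificial soil to suit them in field soil. But fine pores retain water tightly, leaving the worms short. Each has carried a conversion beyond the class for which it was established.

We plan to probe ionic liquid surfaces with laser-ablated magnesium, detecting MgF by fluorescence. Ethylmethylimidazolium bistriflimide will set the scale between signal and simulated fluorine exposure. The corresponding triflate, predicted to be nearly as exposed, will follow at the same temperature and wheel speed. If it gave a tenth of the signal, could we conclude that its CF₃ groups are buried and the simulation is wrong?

Bistriflimide stands where the old indicator and artificial soil stood. Its scale assumes that fluorine present is equally available as product in both liquids, so any chemical deficit would be misread as burial.

With aluminum, anion identity can outweigh exposure more than tenfold. Triflate yields 0.07–0.10 of bistriflimide's AlF, probably because of competing reactions or product loss, while the much less exposed tetrafluoroborate roughly matches it. For magnesium, this justifies suspicion but supplies no numbers. Soils can be matched by suction, but no such common scale is established here, so each anion needs measuring.

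1. Pilot each anion, allowing for signals over tenfold below the exposure prediction.
2. Alternate with bistriflimide at each of two fluences.
3. Confirm weak yields with independently sourced, NMR-verified liquid.
4. Compare yield ratios with both exposure and bulk fluorine density. A value far below both points to chemistry.
5. Plan later runs from these measured responses, and claim burial only with independent structural evidence.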